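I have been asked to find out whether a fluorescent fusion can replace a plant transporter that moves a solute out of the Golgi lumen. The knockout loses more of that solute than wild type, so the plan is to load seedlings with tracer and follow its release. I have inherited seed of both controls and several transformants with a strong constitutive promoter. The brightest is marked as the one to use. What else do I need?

Too much transporter can raise efflux as far as having none, probably because a barely visible share ends up at the cell surface. A high reading from that bright line would therefore leave me unable to tell active from dead, even with rescued growth and mostly Golgi fluorescence. I need two or more native-promoter lines in the knockout, with transcripts close to wild type. I will run them with both controls and pass the fusion if their efflux is normal. I will keep the inherited transformants for asking what excess protein does.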